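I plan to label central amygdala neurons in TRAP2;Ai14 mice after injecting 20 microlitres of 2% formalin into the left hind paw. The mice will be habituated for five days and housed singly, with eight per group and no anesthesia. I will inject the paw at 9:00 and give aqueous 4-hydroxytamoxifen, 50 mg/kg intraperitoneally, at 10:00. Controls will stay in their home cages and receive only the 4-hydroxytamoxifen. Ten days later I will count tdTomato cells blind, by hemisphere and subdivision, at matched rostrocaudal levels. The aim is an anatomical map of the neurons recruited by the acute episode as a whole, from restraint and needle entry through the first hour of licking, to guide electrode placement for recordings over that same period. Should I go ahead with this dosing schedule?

The hour between the paw injection and the drug is the part to think about, because it can look as though you are opening the labelling window just as the behaviour ends. But recombination needs CreER protein, and that has to be transcribed and translated from the Fos locus after the neurons fire. I would expect it to be plentiful one to two hours after the stimulus. Aqueous 4-hydroxytamoxifen needs no metabolic activation and reaches the brain quickly, so a 10:00 dose should meet the protein made in response to both the needle and the later licking.

Formalin does differ from a brief stimulus such as a foot shock, since it produces an early burst, a lull and a longer second phase, with inflammation continuing afterwards. Your schedule will blend those phases, which would be a problem if you wanted to separate them, but you want the whole episode. Some activity after 10:00 will probably be captured too. The aqueous preparation clears faster than an oil depot, which limits that tail, and I doubt the remainder would shift the map at the scale at which you can place an electrode.

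The central amygdala also responds to restraint and needles, so for a claim about formalin pain specifically I would want a saline paw group. Here restraint and needle entry belong to the event you will record, and subtracting them would remove cells you want to find. Home cage controls are the right comparison. They share the intraperitoneal injection, the single housing and any background recombination, and avoiding anesthesia spares you a separate source of Fos in this nucleus.

Ten days is ample for tdTomato to accumulate, and counting by hemisphere and subdivision at matched levels protects you from averaging away a lateralised or local response. Fos will miss neurons that are inhibited or only briefly active, but you need to know where recruited cells concentrate, and it should tell you that.

So yes, go ahead with the schedule as written. I am fairly confident that it fits your aim.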